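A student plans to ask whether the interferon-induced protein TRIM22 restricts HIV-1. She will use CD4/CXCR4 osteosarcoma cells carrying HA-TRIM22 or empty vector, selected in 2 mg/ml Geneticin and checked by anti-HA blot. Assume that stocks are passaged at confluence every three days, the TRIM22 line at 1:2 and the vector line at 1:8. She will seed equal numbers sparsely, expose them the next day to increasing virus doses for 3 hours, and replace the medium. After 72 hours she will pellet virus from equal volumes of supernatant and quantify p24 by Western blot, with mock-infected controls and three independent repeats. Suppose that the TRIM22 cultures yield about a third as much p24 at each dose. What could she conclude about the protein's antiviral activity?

Suppose she reports restriction and it later proves wrong, even though the HA blot, mock infections and repeats all looked fine. The final number is p24 per volume of medium, which depends on both output per cell and the number of producing cells. None of her controls measures the second quantity, and seeding equally only fixes it on the first day.

The passage schedule tells us how much this matters. A line split 1:2 every three days doubles about once in that time, while one split 1:8 doubles three times. That gives doubling times of roughly 72 and 24 hours. If those rates hold after sparse seeding, the vector wells will have about 1.6 times as many cells at infection, four times as many two days later, and six times as many at harvest. Crowding and viral killing could narrow the gap, but most p24 accumulates late, when it is large. Only a threefold difference in producing cells is needed to explain her result, and it would appear at every virus dose, just as supposed. Slowly growing cells may also make less virus each.

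The slow growth could reflect TRIM22 toxicity or a peculiarity of the selected line. Either way, the HA blot only confirms that the protein is present.

She could conclude that the TRIM22 cultures release less p24, but not that TRIM22 restricts HIV-1, because growth alone could readily account for the whole effect. I would switch to inducible or short-term expression at a level shown to leave growth and viability intact, and use a single-round assay with an earlier harvest. She should count viable cells at infection and harvest, measure the infected fraction, and blot cellular Gag alongside released p24. Fewer infected cells as a proportion, less Gag per infected cell, or less release relative to cellular Gag under those conditions would support antiviral activity.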